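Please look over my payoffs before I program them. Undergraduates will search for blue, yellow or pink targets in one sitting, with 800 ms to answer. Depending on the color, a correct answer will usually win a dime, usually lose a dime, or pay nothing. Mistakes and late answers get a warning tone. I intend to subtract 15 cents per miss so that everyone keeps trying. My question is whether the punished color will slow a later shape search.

People doing this kind of color search keep answering even when misses are free, averaging about two-thirds correct on the losing color, with some late decline. Afterward it distracts no more than a trained unpaid color, which should be your baseline.

Your 15-cent charge would make finding that color a saving, so delete it and keep the tone. Equalize practice by always showing the color with the fewest correct answers. Pilot a full sitting, follow accuracy by color and block, and ask which color lost money. If students keep answering and either measure shows learning, launch.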